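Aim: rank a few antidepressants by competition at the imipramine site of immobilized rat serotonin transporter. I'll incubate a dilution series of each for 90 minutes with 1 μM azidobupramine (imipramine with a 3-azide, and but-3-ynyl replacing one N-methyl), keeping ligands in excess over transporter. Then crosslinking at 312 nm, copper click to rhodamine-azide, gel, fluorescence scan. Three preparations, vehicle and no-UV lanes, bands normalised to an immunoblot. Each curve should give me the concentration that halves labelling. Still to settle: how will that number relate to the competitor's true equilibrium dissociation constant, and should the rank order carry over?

Before irradiation, probe and competitor bind reversibly and exclude each other from one site. With both in excess over transporter, free concentrations are close to those added. At equilibrium, the competitor must overcome the probe as well as fill the site, so halving probe occupancy takes more than its own dissociation constant, Ki.

Could the irreversible crosslinking step spoil that relationship? It would if irradiation lasted long enough for repeated rounds of binding and capture to use up much of the transporter. But aryl azides usually label only a small fraction of their target, and the light destroys free probe as well as activating bound probe. With a brief, identical exposure for every sample, band intensity should be roughly proportional to occupancy when the lamp comes on. Crosslinking and click yields then scale the whole curve without moving its midpoint.

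I'll subtract the no-UV background, correct to the immunoblot and express each band relative to vehicle. Each preparation gets its own fit with a free lower plateau, so that the IC50 refers to half of the displaceable labelling.

The Cheng–Prusoff relation then gives IC50 = Ki × (1 + 1 μM/Kd), where Kd belongs to the probe. For illustration, a Kd of 100 nM would make every IC50 11 times the Ki, whereas 1 μM would make it twice the Ki. Absolute values therefore need the probe's Kd, from a saturation series on the same immobilized material. Ranking does not, because every competitor shares the multiplier.

Each IC50 will exceed the true dissociation constant by approximately the same factor, 1 + 1 μM/Kd. The rank order and affinity ratios should carry over, with drugs closer than the scatter between preparations treated as tied.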